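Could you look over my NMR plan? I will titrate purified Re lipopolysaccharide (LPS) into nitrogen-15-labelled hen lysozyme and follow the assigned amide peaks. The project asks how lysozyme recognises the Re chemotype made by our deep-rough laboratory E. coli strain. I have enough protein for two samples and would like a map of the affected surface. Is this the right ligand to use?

Yes. Rough LPS becomes a risky choice when it is picked as a convenient stand-in for LPS in general, since it can show no binding with a protein that does bind the smooth form. Your question is about the Re chemotype itself. Smooth LPS would bring in additional core sugars and an O-antigen that your strain's LPS lacks, so its map would answer a different question.

Run the ordinary titration. Put protein and ligand in the same buffer and record both protein samples before adding anything. Add Re LPS in steps to one and equal volumes of buffer to the other. If the ligand stock contains detergent, match that in the control.

Measure positions and heights at every point. Mark shifts larger than two standard deviations, then see whether they grow with dose and lie together on the structure. Broad signal loss would not locate a site, and an unchanged spectrum would call for a second assay with the same ligand before you excluded binding. Go ahead with Re LPS.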